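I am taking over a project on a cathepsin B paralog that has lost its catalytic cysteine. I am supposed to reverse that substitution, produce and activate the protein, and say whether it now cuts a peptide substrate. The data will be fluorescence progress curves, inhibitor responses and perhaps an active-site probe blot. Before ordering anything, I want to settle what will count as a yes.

There are two questions here, whether it cuts and what inhibits it, and I should keep them apart. TrCB1.6 shows why. Giving it back its cysteine yields an unstable but working protease that DCG-04 does not visibly label and that even 100 µM E-64 inhibits by only about two thirds. I can't assume another paralog will do likewise, but I also can't make textbook inhibition the entry requirement.

So my order must include the unmodified parent. It will share the mutant's expression, purification and activation conditions, and a mock will contain just the activating protease. I will take early activation samples so as not to miss a brief peak. If activity slips during storage, immediate assay is what I will try first.

E-64 gets a separate titration, with the vehicle tube kept waiting just as long so that spontaneous loss isn't scored as inhibition. Activity in the parent will mean a fresh purification. My yes will be cleavage by the mutant while parent and mock sit at background.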